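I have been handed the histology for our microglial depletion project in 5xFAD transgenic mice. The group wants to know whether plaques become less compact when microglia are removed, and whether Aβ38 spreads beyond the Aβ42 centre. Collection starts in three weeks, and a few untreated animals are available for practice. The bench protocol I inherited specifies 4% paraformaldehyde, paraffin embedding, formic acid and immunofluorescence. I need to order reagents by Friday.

Before anything else, I should split the practice brains between two fixatives. Looseness is our endpoint, and paraformaldehyde followed by formic acid can create that appearance in APP knock-in mice, with Aβ38 smeared or lost. The protocol's success on human plaques is no reassurance. Still, the evidence is qualitative and 5xFAD is a different model, so I have to check.

After PBS perfusion, one hemisphere goes straight into paraformaldehyde and the other into Bouin's for a day. I need saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1, and I must never let the picric acid dry, because it becomes explosive.

Both halves get 6 µm paraffin sections, four minutes in 98% formic acid and identical imaging. I'll stain for N-terminal Aβ and double-label Aβ38 with Aβ42, since Aβ42 alone could look fine either way.

If Bouin's gives more solid plaques, the whole cohort goes into it. I'll also pair hemispheres in a few depleted mice, because I can't credit microglia with a halo that depends on the fixative.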